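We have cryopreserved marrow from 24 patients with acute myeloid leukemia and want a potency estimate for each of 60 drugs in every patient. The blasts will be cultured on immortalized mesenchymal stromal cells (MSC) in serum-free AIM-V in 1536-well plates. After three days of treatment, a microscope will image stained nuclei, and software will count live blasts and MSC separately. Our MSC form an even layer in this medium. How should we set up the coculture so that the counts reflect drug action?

An image-based count equals the number of cells only while the software can tell their nuclei apart. That requires a flat culture, and primary leukemia cells added in fresh medium can make healthy stroma detach. Holes open within a day and may progress to dense clumps of both cell types.

Write the measured count as the true count times the fraction resolved. Dividing treated counts by vehicle counts gives survival only if that fraction is similar across wells. Clumping makes it vary, so normalization cannot rescue the curves. Stroma alone stays intact, and aliquots from one patient can differ, so neither your even layer nor a clean pilot predicts success.

The remedy must therefore be preventive and routine. Delivering the blasts in MSC-conditioned medium reduces detachment, although this is an observation with no known mechanism. Count backward from thawing on day 0.

1. Around day −6, seed separate MSC dishes in growth medium.
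2. On day −3, at about 70% confluence, rinse with PBS and switch to AIM-V.
3. On day −1, seed 900 washed MSC per assay well in 4 µL of fresh AIM-V.
4. On day 0, collect the dish medium, centrifuge out loose MSC, and immediately suspend the blasts in the undiluted supernatant.
5. Gently add 2 µL per well, removing nothing. The conditioned fraction is 2/(4 + 2), or one third. For 5,000 blasts, the density is 5,000/2 µL, or 2.5 million per mL.
6. After 24 hours, add drugs in minimal volume, and image 72 hours later.

Inspect for holes and clumps before dosing and at readout, and check vehicle wells for low MSC counts and scattered replicates. Repeat strongly detached screens. The evidence is limited to one MSC line and few comparisons, so run several samples in both media. Where both layers hold, viability and potency should agree about as well as independent repeats.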